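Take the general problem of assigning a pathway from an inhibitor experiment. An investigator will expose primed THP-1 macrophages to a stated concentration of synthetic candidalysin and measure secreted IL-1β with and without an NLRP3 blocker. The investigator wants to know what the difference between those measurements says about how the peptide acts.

The dose equals dissolved peptide plus particulate peptide, so inhibition could reflect either portion. With water stocks, microparticles carry most of the activity, including NLRP3-dependent release. Isolating the dissolved contribution therefore requires a preparation without them. Neat DMSO, at 302 µL per mg for 1 mM, provides one. It is about tenfold more cytotoxic, so the matching dose falls from 10 to 1 µM, where release is NLRP3-independent. Outcomes differ among labs, so verify your lot by microscopy and MCC950 treatment. Assign NLRP3 to dissolved peptide only if inhibition persists without particles.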